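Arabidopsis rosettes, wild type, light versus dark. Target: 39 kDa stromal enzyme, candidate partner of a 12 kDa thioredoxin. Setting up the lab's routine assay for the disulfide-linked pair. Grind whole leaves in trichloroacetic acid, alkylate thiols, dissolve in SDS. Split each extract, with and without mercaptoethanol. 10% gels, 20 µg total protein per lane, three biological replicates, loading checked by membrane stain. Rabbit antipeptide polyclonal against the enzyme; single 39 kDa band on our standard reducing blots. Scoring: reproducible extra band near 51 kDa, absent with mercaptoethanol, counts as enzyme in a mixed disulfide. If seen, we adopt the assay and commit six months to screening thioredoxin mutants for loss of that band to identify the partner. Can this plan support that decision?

The decision requires a band whose presence, and later whose loss, reliably reports the linked pair.

Acid quenching followed by alkylation limits thiol exchange during extraction, and the split sample tests whether a band depends on a disulfide. The expected mass is also reasonable, since 39 plus 12 gives 51 kDa.

However, the antibody has only been shown to work at 39 kDa, and the new assay reads a different part of the lane. In whole leaf extract, the Rubisco large subunit runs at about 50 to 55 kDa. At roughly a quarter of total protein, it contributes around 5 µg per lane, forming a broad band on a 10% gel just where the adduct should be. A mixed disulfide is normally a short-lived intermediate, so it is likely to be outnumbered by a thousandfold or more.

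That much protein can displace a neighbouring band, compete for membrane binding and obscure the epitope. A real adduct could thus be hidden or distorted. Rubisco can also attract nonspecific signal. The clean reducing blot argues against simple cross-reaction, but does not establish the background in alkylated, unreduced samples, where Rubisco's mobility and band shape may differ. Replicates would reproduce such interference, and the membrane stain would confirm loading without excluding it.

Even a real band would be difficult to score for loss. Thioredoxin mutants may differ in Rubisco content, changing the signal without changing the adduct. Moreover, a 12 kDa shift does not establish that the attached protein is a thioredoxin.

As written, the plan therefore cannot justify six months of screening. The enzyme should first be enriched away from Rubisco, by immunoprecipitation from the alkylated extract after diluting the SDS, using covalently immobilised antibody to limit heavy chain contamination near 50 kDa. The screen should proceed only if the reducible band survives this enrichment and mass spectrometry of it finds both the enzyme and a thioredoxin.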